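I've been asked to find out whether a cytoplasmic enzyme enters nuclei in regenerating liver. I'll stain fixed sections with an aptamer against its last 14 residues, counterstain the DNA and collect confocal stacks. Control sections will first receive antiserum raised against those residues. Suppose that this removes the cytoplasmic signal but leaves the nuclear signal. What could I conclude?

I'd be identifying a molecule by whether one ligand gets in another's way. That depends on where each ligand sits and whether each can reach its site. Two ligands for the same molecule needn't recognise the same patch, and patches can be exposed differently between compartments. Here, the antibodies' favourite residues might be hidden in fixed nuclei while those the aptamer needs stay accessible. Cytoplasmic blocking would suggest some interference between them, but wouldn't show that antibody occupies the nuclear enzyme. Dismissing the nuclei could cost me the very relocation I'm seeking.

So I could conclude only that nuclear specificity is unresolved. An antiserum needn't cover all 14 residues, and unblocked staining alone doesn't demonstrate another target.

I'd measure by real-time PCR whether 1 µM aptamer binds bead-captured antibodies better after loading them with 3 µM peptide and washing. Enrichment would support a free epitope, though its absence wouldn't exclude masking in nuclei. I'd therefore also see whether antibody and aptamer patterns converge after heat retrieval. Most directly, I'd stain with 250 nM aptamer and a 50-fold excess of recombinant enzyme, which should reduce genuine nuclear signal while sparing an unrelated aptamer's staining.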